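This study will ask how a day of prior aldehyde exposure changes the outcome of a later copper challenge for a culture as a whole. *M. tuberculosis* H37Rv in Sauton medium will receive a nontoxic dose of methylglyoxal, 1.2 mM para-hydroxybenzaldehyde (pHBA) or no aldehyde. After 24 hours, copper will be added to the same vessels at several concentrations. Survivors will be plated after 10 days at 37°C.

A common schedule can mislead when the aim is to discover whether an aldehyde is capable of increasing copper killing. Methylglyoxal has that effect on simultaneous addition, but laboratory experience is that it protects when given beforehand, so pretreatment could conceal its activity. Here, prior exposure is itself the subject. Greater survival would be a valid answer, whether it originated in the bacteria or in their medium.

For each independent run and copper concentration, we will subtract the log10 count of the time-matched copper-only culture from that of each pretreated culture. Negative differences will indicate increased killing, and positive differences will indicate protection. Aldehyde-only cultures will be compared with untreated cultures to verify that neither compound is toxic alone. Differences will be calculated within runs because copper sensitivity varies between them, and then summarized as means with confidence intervals.

We will describe each result as the effect of pretreatment on the whole culture. Both aldehydes will be added 24 hours before copper, as planned.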